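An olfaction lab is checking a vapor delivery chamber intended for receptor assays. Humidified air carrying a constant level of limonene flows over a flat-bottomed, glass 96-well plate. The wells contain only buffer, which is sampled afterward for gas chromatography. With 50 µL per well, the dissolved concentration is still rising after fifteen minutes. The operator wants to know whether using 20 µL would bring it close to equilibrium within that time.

Reducing volume can backfire when the readout comes from living cells with a luminescent cAMP reporter, possibly through cell stress or substrate loss. These wells hold buffer alone, and chromatography measures the dissolved compound directly, so an ordinary transport calculation applies.

A volume V spread over area A has depth L = V/A. With A = 32 mm², 50 µL is about 1.6 mm deep and 20 µL about 0.63 mm.

Limonene enters at the surface and spreads according to ∂c/∂t = D ∂²c/∂x². Hold the surface at its equilibrium concentration and allow no flux through the bottom. At later times, the mean concentration as a fraction of equilibrium is

F ≈ 1 − (8/π²) exp(−π²Dt/(4L²)).

Setting F = 0.95 gives t ≈ 1.1 L²/D. Taking D as roughly 0.001 mm²/s, the deeper layer needs about 45 minutes and the shallower one about seven.

The operator should go ahead with 20 µL, making sure it covers the bottom. Because the meniscus and convection make these times approximate, a later sample should confirm the plateau.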